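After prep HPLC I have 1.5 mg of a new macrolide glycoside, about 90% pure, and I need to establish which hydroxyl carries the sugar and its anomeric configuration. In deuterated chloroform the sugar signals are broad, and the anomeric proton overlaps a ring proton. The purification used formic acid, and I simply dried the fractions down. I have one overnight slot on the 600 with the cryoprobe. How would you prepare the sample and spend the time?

I'd remove the residual acid and change solvent. If this is an amino sugar, partial protonation by formic acid probably explains the broadening. Dissolve it in ethyl acetate, wash quickly with cold dilute bicarbonate and then water, dry and evaporate. Keep the washes until LC-MS confirms recovery. If there is no amine, just lyophilise it.

Use about 180 µL of deuterated methanol in a 3 mm tube, and check a proton spectrum beforehand on another instrument. If the overlap persists, try deuterated benzene or pyridine.

At 298 K, allow ten minutes for the proton, 30 minutes for COSY, and an hour each for edited HSQC, proton-coupled HSQC and an 80 ms TOCSY. Give five hours to HMBC optimised for 8 Hz and three to a 300 ms ROESY. Your purity is adequate.

HMBC from the anomeric proton to the aglycone carbon establishes the attachment. Look for the reciprocal correlation to the anomeric carbon too, since it sidesteps the overlap. ROESY provides support if both are weak.

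An anomeric proton coupling of 7 to 10 Hz indicates an axial proton, usually beta, while a small one is ambiguous. The coupled HSQC helps despite overlap, giving about 160 Hz for axial and 170 Hz for equatorial. Confirm an axial assignment through ROEs to axial H3 and H5.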